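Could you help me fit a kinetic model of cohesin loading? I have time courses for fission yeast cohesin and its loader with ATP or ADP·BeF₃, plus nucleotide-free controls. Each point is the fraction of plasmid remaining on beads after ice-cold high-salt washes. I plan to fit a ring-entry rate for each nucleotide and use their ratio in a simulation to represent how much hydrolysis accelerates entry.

Your points arise from two kinds of retained circle: those inside fully loaded cohesin, and those enclosed between the loader and Smc3 in an earlier gripping state. Both withstand cold salt, and both escape when linearized. The analog curve may consist entirely of the earlier state, so your ratio could greatly understate the role of hydrolysis.

Collect new curves before fitting. Quench each time point in cold 750 mM NaCl, capture and wash cold, omitting nucleotides. Incubate half the beads in 500–750 mM NaCl for an hour at 32°C to empty the intermediate, with the remainder on ice. Rewash, rinse in low salt and elute.

Fit entry rates to 2 × warm-retained DNA ÷ input, using identically treated nucleotide-free samples as background. If the analog curve stays at background, give its rate only an upper bound. Avoid treating cold minus warm as an exact intermediate concentration, because it includes loaded complexes lost during incubation. The hour is not an established optimum, so check that analog retention has leveled off while ATP retention largely persists.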